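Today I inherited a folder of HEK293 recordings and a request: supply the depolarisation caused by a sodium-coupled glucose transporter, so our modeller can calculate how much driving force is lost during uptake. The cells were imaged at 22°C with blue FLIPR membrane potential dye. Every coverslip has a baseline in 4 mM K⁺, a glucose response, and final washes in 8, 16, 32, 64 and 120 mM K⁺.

Any scaling error of mine will pass straight into that model. I could assign the washes Goldman-Hodgkin-Katz voltages, but I have no permeabilities for these cells. Guessing too much Na⁺ or Cl⁻ permeability would make the dye look oversensitive and the lost driving force too small.

I'll try Nernst instead, dropping the 8 mM wash because cells stray from that relation below about 10 mM. After subtracting background, I'll fit ln(F/F0) against ln(K/4), with F0 as baseline and the intercept free. If the plot is straight, its slope estimates −z, where z is the dye's apparent charge. Glucose responses then become ΔV = (25.4 mV/|z|) × ln(F/F0).

That could get me within roughly 10% of a clamp measurement, but only if K⁺ controls the potential during the washes. Being HEK cells doesn't guarantee that.

So before sending anything, I must compare z with −0.7, a thinly tested but useful reference. A magnitude of 0.6–0.7 would reassure me. At 1 or above, I'd suspect my millivolts were too small. Well under 0.6, the washes may have depolarised less than predicted, and I could be handing over double the real loss or worse. In that case the model waits until we've patched some cells.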